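A yeast biologist would expect a kinase that barely binds its docking site in a tube to miss it in cells too. Yet Cdc5 with its phosphate grip mutated still reaches chromosomes in substantial amounts, possibly because other contacts hold it there.

Movement scientists likewise ask volunteers to stop aiming deliberately, hoping to isolate unconscious learning. Some aiming probably continues and inflates the estimate. The mechanisms differ, but both fields risk counting something that has been turned down as switched off.

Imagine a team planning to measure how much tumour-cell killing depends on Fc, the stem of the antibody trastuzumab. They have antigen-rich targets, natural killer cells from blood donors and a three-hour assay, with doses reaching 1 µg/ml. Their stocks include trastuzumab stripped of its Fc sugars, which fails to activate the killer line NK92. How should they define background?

The stripped antibody resembles the mutant kinase, disabled in one test while keeping most of its binding surface. Donor cells are much more sensitive than NK92, and may respond to many feeble contacts together. That killing, like leftover aiming, would be entered in the wrong column, as independent of Fc.

With donor CD56+ cells, a mixture that includes natural killer cells, the stripped antibody is about 200 times less potent, yet delivers around 40% of normal killing at the top dose. The team should define background with both cell types and no antibody, then titrate both antibodies tenfold from 0.0001 to 1,000 ng/ml. Any claim of Fc independence should be tested with fragments that lack the stem entirely.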